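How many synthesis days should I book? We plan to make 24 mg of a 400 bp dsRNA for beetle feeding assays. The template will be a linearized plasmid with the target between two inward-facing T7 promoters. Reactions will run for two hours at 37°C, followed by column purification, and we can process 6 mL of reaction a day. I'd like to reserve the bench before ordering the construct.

**Best answer:** Your calendar depends on output per millilitre, and your design sends enzymes along one track from opposite ends. Machines that must each travel the whole of a shared track are liable to obstruct one another, so fewer finish.

Here the track is your target, and interference between the sense and antisense polymerases is probably why this layout performs poorly in vitro. Expect roughly 0.7 mg per mL, or about six days of processing. You would be booking most of that week to compensate for a template you haven't yet ordered.

Outward-facing promoters, each transcribing its own target copy, give about three- to sevenfold more. Order two copies as direct repeats, with the promoters back to back between them, about 225 bp apart. Put three tandem terminators beyond each copy, and linearize in the backbone. Use 250 fmol of template per 20 µL, then treat with DNase and RNase T1 before purifying. With their tails trimmed this way, terminated transcripts give fewer apparent multimers than run-off products.

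At around 4 mg per mL, pencil in one or two days, plus cloning time for the repeats. Fix the booking once a pilot gives you the purified, full-length yield.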